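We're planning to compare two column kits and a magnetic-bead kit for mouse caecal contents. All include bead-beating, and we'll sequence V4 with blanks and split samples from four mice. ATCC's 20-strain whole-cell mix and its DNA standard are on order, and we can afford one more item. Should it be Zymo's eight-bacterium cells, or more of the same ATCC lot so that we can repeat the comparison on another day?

Unbroken Gram-positives would ordinarily be my first question, but all three kits include mechanical lysis.

More important is that repeating the comparison leaves you with just one yardstick. Anything peculiar to a reference comes back on the second day, where it looks like confirmation of a fault in the methods.

The ATCC cells can produce upwards of 30% Bacillus when about 6% is expected, even with kits that handle other material well. No one knows the cause, or how widely it holds across lots. You could twice reject a good kit, and an accurate DNA standard would only encourage you to blame extraction.

Buy the Zymo cells, and put both mocks through every kit at least in duplicate. Should all three kits skew ATCC heavily in the same way while keeping Zymo within about threefold of expectation, report ATCC without ranking on it. Decide using Zymo, blank contamination and ease of use, then check that kits differ much less than mice do.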